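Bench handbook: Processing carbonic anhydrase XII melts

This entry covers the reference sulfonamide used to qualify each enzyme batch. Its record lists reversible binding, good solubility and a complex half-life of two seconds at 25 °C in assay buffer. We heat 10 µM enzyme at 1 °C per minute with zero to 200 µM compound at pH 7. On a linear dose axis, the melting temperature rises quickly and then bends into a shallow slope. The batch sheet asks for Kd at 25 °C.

Use the standard equilibrium fit across all concentrations.

1. Compare the lifetime of the complex with the heating rate. Picomolar ligands sometimes give a melting temperature (Tm) that stops rising at one equivalent, possibly because they release too slowly. Fitting that plateau makes binding look too weak, so such fits are anchored at the first saturated dose. This compound exchanges within seconds while the instrument takes a minute per degree, so that concern does not apply.

2. Replot against the logarithm of dose. Equilibrium stabilization grows roughly logarithmically with excess ligand, which explains the bend on a linear axis.

3. Measure active enzyme, Pt, and the ligand-free melting temperature, T₀. The first accounts for ligand consumed by binding, and the second sets the baseline for every shift.

4. Fix the unfolding enthalpy, ΔHu, and heat capacity change, ΔCp, for this buffer, because one dosing curve cannot reliably determine them along with affinity. Working in kelvin, calculate:

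   ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

   Ku(T) = exp(−ΔGu/RT)

5. Fix the binding enthalpy, ΔHb, and set Tr to 298.15 K, so that affinity during melting is linked to the reporting temperature:

   Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]

6. Adjust Kd(Tr) to fit every total ligand concentration, Lt, in molar units:

   Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

   Keep the upper doses. Dropping them would waste valid information and make the answer more sensitive to concentration errors near one equivalent.

7. Inspect the residuals, since a systematic trend can expose a dilution mistake or an unsuitable fixed parameter.

8. Enter Kd and the fixed parameters on the batch sheet. Allow about twofold when comparing batches, because smaller differences lie within the assay's uncertainty.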